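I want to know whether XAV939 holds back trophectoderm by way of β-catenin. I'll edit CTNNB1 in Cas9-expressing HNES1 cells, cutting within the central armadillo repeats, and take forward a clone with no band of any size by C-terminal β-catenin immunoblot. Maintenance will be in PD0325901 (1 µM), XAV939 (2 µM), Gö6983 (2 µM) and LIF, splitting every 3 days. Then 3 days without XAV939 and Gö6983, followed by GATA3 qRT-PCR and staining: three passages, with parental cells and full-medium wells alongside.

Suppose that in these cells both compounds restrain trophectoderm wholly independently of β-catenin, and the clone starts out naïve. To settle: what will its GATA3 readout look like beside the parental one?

In full medium, XAV939 and Gö6983 should restrain trophectoderm in both lines, since neither compound needs β-catenin to do so. The clone should therefore stay naïve through maintenance. Removing both leaves PD0325901 and LIF, and MEK inhibition without those restraints pushes naïve human cells towards trophectoderm. Three days is enough for GATA3 to rise.

Could the clone resemble the parent merely because it retains working β-catenin that the antibody misses? Exon skipping, a small in-frame deletion or a downstream translation start would all preserve the C-terminus and should give a band. A protein ending at the cut would escape detection, but it would lack the later armadillo repeats and the C-terminal transactivation domain, so it is very unlikely to support Wnt transcription. Besides, under the stated assumption, residual protein would not alter the response to withdrawal. The blot is adequate for this comparison.

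The clone's GATA3 readout should look essentially like the parental one. Both lines will have low transcript levels and few stained cells in full medium. After three days without XAV939 and Gö6983, both will show a strong rise in GATA3 mRNA and many GATA3-positive nuclei. The size of the response may vary somewhat between lines and across the three passages, but the knockout should neither switch GATA3 on in full medium nor prevent its induction on withdrawal.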